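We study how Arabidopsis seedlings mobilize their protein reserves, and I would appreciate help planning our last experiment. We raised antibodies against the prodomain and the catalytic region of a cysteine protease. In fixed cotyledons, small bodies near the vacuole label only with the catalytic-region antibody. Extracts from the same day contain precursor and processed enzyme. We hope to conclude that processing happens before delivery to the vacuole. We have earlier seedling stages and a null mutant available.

Your conclusion depends on whether those bodies look the same when no processed enzyme is detectable. In fixed tissue, an attached prodomain might be buried by its conformation or by another protein, making precursor appear processed.

Begin with reducing blots of the earlier stages, looking for cotyledons that contain precursor alone. Fix, stain and image these together with your current stage, using both antibodies and at least three independent sowings.

For each antibody, sum the optical sections and divide the standard deviation of cytoplasmic intensity by its mean, leaving out nuclei, then multiply by 100. Also obtain Pearson's correlation with a marker for the bodies across the whole volume.

Should the antibodies differ in precursor-only tissue too, the images cannot tell you where processing happens. Leave the form open, as you must if no stage qualifies. Should they diverge only once processing begins, confirm your interpretation by blotting purified bodies.

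Support for masking is indirect and comes from animal cells, so use your null mutant to exclude off-target labeling as well.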